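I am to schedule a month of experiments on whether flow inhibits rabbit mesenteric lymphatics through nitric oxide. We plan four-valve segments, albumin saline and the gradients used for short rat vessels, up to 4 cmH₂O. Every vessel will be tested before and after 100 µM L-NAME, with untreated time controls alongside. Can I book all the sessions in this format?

Rundown over a long day would be most people's concern, but the time controls will measure that.

What bothers me is committing to a stimulus sized for something else. A less responsive specimen can sit just below threshold and appear to have no response at all. I remember that the spin which pellets clusters of one form of the enzyme CaMKII misses those of another, probably because they sediment more slowly. My gradient could be that inadequate spin, leaving me a month of flat records and a false claim about rabbits.

Healthy rat mesenteric segments with three or four valves rarely respond at these gradients, probably because length cuts shear, while most two-valve segments and most long ones given 1 mM luminal L-arginine do. I don't know that rabbits behave alike, so the first week goes to comparing those three preparations. Then I will book whichever responds. If I need arginine, blockade gets its own sessions with unsupplemented vessels that respond unaided, because the supplement often overcomes 100 µM L-NAME.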